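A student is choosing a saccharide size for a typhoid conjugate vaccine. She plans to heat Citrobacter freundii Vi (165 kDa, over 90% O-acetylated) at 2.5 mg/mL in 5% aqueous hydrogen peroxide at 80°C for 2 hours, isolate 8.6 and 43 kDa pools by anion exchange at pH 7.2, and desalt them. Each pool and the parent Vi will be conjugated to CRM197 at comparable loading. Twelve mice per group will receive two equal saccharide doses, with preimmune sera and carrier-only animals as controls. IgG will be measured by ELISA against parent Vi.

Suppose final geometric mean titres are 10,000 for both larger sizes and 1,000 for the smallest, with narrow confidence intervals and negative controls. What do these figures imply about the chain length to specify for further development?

The fragments differ from parent Vi in peroxide exposure as well as length. This could matter because O-acetyl groups contribute strongly to Vi epitopes, so chemical damage could lower titres against the intact antigen. However, peroxide shortens chains by radical cleavage, whereas extensive de-O-acetylation is favoured by alkali, which neither step involves. At roughly 260 Da per repeat, the three sizes contain about 630, 165 and 33 repeats, so even the smallest requires cleavage of only about 3% of linkages. Most internal repeats should remain intact. Moreover, the 43 kDa pool underwent the same treatment and matched the parent. Damage need not cancel exactly, since shorter chains carry more altered ends, but a tenfold loss would probably require extensive modification confined to the small pool. That is unlikely, and routine proton NMR can confirm acetylation.

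The ELISA also uses a longer chain than either fragment group received, so it could miss antibodies against fragment ends. Those antibodies would contribute little to recognising the bacterial capsule, however, making parent Vi the appropriate common antigen. Equal saccharide doses at comparable loading by mass also deliver similar amounts of CRM197.

The figures therefore support a real size effect: the 8.6 kDa conjugate elicits about tenfold less anti-Vi IgG, while shortening to 43 kDa causes no detectable loss. If a fragmented saccharide is wanted for easier conjugation, filtration and characterisation, about 43 kDa is the size to specify, with a defined distribution and high O-acetylation. It is the shortest tested size that retains the parent's response in mice on this schedule. The data do not show that it is superior to the parent, and locating the minimum between 8.6 and 43 kDa would require intermediate pools.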